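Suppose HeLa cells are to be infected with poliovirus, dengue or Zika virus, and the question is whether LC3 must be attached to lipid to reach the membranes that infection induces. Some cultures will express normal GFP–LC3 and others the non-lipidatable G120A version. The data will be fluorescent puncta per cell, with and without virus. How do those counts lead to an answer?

Put both reporters into ATG5 knockouts as well as their parental line. The need for this follows from what a count contains.

A punctum appears wherever reporter concentrates above the diffuse background. Some appear without virus, so for each reporter in each line, define the response as R = mean infected count − mean mock count, at matched expression.

A small R for G120A implies a need for lipidation only if the mutant would form puncta whenever lipidation was dispensable. With these viruses, that premise is false. G120A makes very few puncta in wild-type HeLa cells, possibly because native lipidated LC3 outcompetes it, yet both reporters make puncta in infected knockouts.

Now consider a knockout that shows no LC3-II even after chloroquine. It cannot lipidate either reporter, so any positive R arises without lipidation. That R could include aggregates as well as membrane recruitment, and staining for p62 and a target-membrane marker separates them.

Measure all four values of R. If both knockout values are positive and the puncta lie on the target membranes, conclude that recruitment there does not need lipidation.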